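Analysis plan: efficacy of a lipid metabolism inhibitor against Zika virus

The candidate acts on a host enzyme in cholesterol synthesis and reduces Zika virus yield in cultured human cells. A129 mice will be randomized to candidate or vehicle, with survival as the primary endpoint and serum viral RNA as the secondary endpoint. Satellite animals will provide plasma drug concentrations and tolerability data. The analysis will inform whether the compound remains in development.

Survival will be compared by log-rank test, but a null result alone will not end development. A129 mice lack the type I interferon receptor, and a host-directed compound may need interferon signaling even when its target seems unrelated. The model could therefore hide the entire benefit.

Before dosing begins, we will test candidate and vehicle in bone marrow-derived macrophages from A129 and background-matched wild-type mice, using identical conditions and nontoxic concentrations. We will measure viral RNA and infectious titer, and verify that wild-type cells support enough replication to reveal inhibition. Because baseline growth may differ, we will calculate log10(vehicle titer / treated titer) within each genotype and test the genotype-by-treatment interaction on log titers.

A null survival result will be interpreted as follows.

- Inhibition confined to wild-type cells will make it inconclusive, prompting confirmation by receptor blockade and testing in primary human cells.
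- Inhibition in both genotypes will support stopping, provided exposure was adequate.
- Inhibition in neither will suggest activity restricted to certain cell types.

Demonstrated toxicity or significantly worse disease will count against the candidate regardless.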